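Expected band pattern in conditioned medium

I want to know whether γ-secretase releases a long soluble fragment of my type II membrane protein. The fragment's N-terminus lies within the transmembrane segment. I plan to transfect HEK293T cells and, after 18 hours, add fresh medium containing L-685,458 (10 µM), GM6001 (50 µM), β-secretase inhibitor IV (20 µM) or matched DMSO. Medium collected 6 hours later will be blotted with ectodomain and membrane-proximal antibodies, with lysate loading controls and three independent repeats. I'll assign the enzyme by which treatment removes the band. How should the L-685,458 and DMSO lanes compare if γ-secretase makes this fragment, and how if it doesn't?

Your comparison assumes that γ-secretase activity is the only relevant difference between the L-685,458 and DMSO lanes. However, this compound targets an aspartyl active site shared with signal peptide peptidase (SPP) and its relatives, and at 10 µM it can substantially inhibit SPP, SPPL2a and SPPL2b. That matters here because these enzymes cut type II transmembrane segments, whereas established γ-secretase substrates are type I. Your protein's orientation makes them the leading candidates. Matched DMSO cannot cancel this, and resistance to GM6001 and the β-secretase inhibitor would fit either family.

If γ-secretase makes the fragment, the band should be much weaker with L-685,458 than with DMSO. If it doesn't, the band may well fall just as much, because an SPP-family enzyme is responsible. It would persist with an insensitive protease, such as SPPL3. Loss of the band therefore cannot assign the enzyme, and I would read it as more likely SPPL2a/b or SPP cleavage.

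Add DAPT at about 1 µM, which largely spares that family, and (Z-LL)₂-ketone, which spares γ-secretase, using APP stub accumulation to confirm γ-secretase inhibition. Then confirm the assignment with presenilin 1/2 double knockout and knockout of the candidate SPP-family enzymes.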